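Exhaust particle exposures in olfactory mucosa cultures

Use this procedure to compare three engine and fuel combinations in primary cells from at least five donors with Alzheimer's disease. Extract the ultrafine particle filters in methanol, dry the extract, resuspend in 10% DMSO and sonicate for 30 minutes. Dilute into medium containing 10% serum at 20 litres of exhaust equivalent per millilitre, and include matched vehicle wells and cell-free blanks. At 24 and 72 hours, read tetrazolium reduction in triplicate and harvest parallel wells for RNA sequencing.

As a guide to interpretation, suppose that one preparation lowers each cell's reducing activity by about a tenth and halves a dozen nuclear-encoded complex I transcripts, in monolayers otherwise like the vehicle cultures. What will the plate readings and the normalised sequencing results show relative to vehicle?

If I picture myself as one of these cells, I never meet the methanol or the sonication. I get a medium change that brings diluted DMSO and serum-coated particles, which reach me over hours. I take some up and adjust my transcription, while staying attached and fed. My counterparts in vehicle wells get the same solvent and handling.

Could I be dying by 24 or 72 hours? For cell loss to explain the reading, about a tenth of my neighbours would have to be missing or dead. But the monolayers are otherwise like the vehicle cultures, and the decrease is in each cell's activity. I am therefore still a living, responding cell when the reagent or lysis buffer arrives.

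During the tetrazolium incubation, I make formazan at about nine tenths of my usual rate. Particles around me might absorb light or reduce some dye, but cell-free blanks containing them account for most of that. My signal need not halve with my complex I transcripts, because the existing proteins turn over slowly and much of the reduction uses NAD(P)H elsewhere. At lysis, those dozen polyadenylated messages are captured normally, and they are far too small a share of my RNA to shift normalisation.

I expect blank-corrected plate readings of about 90% of vehicle for that preparation. The normalised sequencing should show those twelve transcripts at about half their vehicle level, a log2 fold change near −1, against a largely unchanged background, at whichever time points the effect is present.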